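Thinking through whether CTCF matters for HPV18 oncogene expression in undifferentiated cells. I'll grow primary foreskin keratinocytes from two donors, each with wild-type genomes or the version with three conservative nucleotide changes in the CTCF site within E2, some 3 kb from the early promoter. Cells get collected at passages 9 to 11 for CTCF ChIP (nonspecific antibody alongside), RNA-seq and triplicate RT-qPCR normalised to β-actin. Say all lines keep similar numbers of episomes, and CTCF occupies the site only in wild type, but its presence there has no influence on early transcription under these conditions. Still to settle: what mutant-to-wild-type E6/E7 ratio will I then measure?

E6/E7 RNA per cell depends mainly on template number, early promoter activity and transcript turnover. Episome numbers are similar, and by assumption CTCF occupancy does nothing to early transcription, so removing it changes neither of the first two. There is no particular reason for turnover or β-actin to shift, and comparing within each donor takes out host background.

Could the three substitutions act independently of CTCF, by creating or destroying a site for another factor? That factor would have to be present in undifferentiated keratinocytes, bind this short stretch and appreciably affect a promoter 3 kb away. It is possible in principle, but nothing here points to it. The long control region, which holds the main enhancer and promoter elements, is untouched, and the conservative changes should preserve E2 protein function. I have no reason to build such an effect into the prediction.

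ChIP should show enrichment over the nonspecific antibody in wild type and near-background signal in the mutant. RNA-seq should show similar early transcript levels in both. Individual lines will differ somewhat, perhaps by a few tens of percent as a rough guide, since PCR triplicates don't average out variation between cultures. There should be no consistent direction across donors and passages.

**The expected mutant-to-wild-type E6/E7 ratio is about 1**, with ΔΔCt near zero in both donors.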